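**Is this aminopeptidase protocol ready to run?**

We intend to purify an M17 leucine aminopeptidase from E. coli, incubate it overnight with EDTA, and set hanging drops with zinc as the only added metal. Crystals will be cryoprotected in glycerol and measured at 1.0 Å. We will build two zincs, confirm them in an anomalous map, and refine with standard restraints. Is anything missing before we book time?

**Best answer**

Your recipe chooses the element, and nothing afterwards tests that choice. Models with a wrong ingredient often match the data anyway, because their remaining parameters move to make up the difference. In neutron scattering from sugar-surfactant emulsions, a simple boundary model can fit nicely yet overstate the interface's area, probably because it leaves out a layer of headgroups.

For you, the ingredient is zinc's 28 electrons. If the site holds manganese, with 23, occupancy drops to about 0.8 or the B-factor climbs. You would accept either and report a zinc enzyme.

So it isn't quite ready. Manganese picked up in E. coli can occupy both M17 sites even after EDTA and added zinc, and it too would light up your anomalous map. Book a tunable beamline and add two things before final refinement. Take a fluorescence spectrum, preferably from a back-soaked crystal, to see which elements are present. Then measure that crystal at 1.305 Å as well, just beyond the zinc edge, to see which sits at each site. Zinc's signal should drop to about a fifth, whereas manganese's should rise by about 60%. Calibrate against sulfur peaks if they are visible, and consider a mixture if the ratio is intermediate.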